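A plant engineer naturally assumes that a bigger peak at the retention time of taxadiene, a drug precursor, means more taxadiene. But boosting an upstream enzyme raises a similar-looking native compound there. Plants without the taxadiene-making enzyme expose it. Any treatment can alter an overlapping signal, so controls lacking the target need that treatment too.

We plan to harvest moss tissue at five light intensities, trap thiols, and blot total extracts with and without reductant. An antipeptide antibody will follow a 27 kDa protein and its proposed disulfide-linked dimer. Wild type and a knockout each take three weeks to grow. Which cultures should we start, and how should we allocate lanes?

Here too, a treatment is expected to produce signal at one position, where any responsive background will be counted as product. Omitting reductant is the treatment, and the 54 kDa dimer overlaps the Rubisco large subunit (RbcL). Running the knockout only reduced could leave a false dimer unchallenged.

Nonspecific RbcL signal can rise in unreduced Arabidopsis extracts. This is unexplained, thinly documented and only suspected for moss, but consider RbcL first for any band there that reduction removes.

1. Start knockout and wild-type cultures together for every light intensity.
2. Allow four equally loaded lanes per condition, covering both genotypes, reduced and unreduced.
3. Overlay the antibody image on a total-protein stain.
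4. Treat a band matching RbcL as background unless it is absent from the unreduced knockout.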